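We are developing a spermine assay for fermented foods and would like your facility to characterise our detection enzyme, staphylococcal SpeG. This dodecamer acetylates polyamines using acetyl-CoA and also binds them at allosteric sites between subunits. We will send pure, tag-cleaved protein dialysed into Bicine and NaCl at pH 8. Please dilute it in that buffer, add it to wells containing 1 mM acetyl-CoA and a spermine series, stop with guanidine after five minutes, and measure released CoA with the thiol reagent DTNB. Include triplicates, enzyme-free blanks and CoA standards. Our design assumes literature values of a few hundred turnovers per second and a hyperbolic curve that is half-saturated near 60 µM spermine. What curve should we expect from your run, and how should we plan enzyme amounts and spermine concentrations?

Your turnover figure sets how far we must dilute the enzyme. At 300 per second, each active site could make 90,000 CoA molecules in five minutes. Keeping consumption near 10% at 60 µM spermine therefore requires only about 0.13 nM subunits, or 11 pM dodecamer.

Acetyl-CoA would not run out at that conversion. Bicine and NaCl contribute no thiols, and DTNB arrives after the stop, so it cannot inhibit the reaction. The resulting 6 µM CoA gives an absorbance of about 0.08 per centimetre before dilution, which is small but measurable. Simply raising the enzyme to 10 nM could exhaust the lower spermine concentrations, so the curve would mostly report substrate supplied.

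The harder question is whether SpeG stays a dodecamer at picomolar concentration. We would be diluting it without polyamine, and I know that SpeG proteins can occupy smaller oligomeric states. Because spermine binds between subunits, it should favour assembly. Low-spermine wells could then contain mostly dissociated, poorly active enzyme, while high-spermine wells recover activity. Recovery could also be slow: even at ten million per molar per second, subunits at 0.1 nM take around a quarter of an hour to find partners, longer than the assay.

I therefore lean towards a sigmoidal curve, with a weak response at low spermine and lower apparent turnover than you assume. Its midpoint may also shift with enzyme concentration. Dissociation is a risk rather than an established property of your preparation, but it would hurt most near your detection limit.

Please plan on an initial run at 0.1, 1 and 10 nM subunits, using zero spermine and twofold steps from about 4 µM to 2 mM. We would add stops at 30 seconds and two minutes to distinguish a lag from substrate exhaustion, and fit the low-conversion rates with a free Hill coefficient. Budget for ten to a hundred times the calculated enzyme requirement, then fix your assay at the lowest concentration that gives a steady, measurable rate and calibrate it there.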